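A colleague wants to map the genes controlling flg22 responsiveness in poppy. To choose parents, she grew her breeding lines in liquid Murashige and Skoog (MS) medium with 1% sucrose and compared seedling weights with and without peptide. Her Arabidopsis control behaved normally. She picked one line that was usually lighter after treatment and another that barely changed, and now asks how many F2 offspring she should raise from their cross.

The population size can wait until the parental difference is confirmed. In poppy, 1% sucrose can obscure flg22 inhibition, making similarly responsive lines seem distinct. Her Arabidopsis plants show only that the peptide was active, since sugar does not abolish their response. She risks spending two generations on parents that both respond well.

She should retest both parents with water or 5 µM flg22, each at 0% and 1% sucrose. MS strength and medium replacement must match, particularly as the limited evidence has not fully isolated sugar as the cause. After five to seven days, she should weigh eight or more seedlings per combination, then run an independent repeat. For each parent, medium and repeat, percent inhibition is 100 × (1 − mean treated weight / mean mock weight).

If both parents are similarly inhibited without sucrose, their contrast is medium-dependent, and she should rescreen for parents in sugar-free medium. If the contrast persists, she can plan the cross and score offspring without sucrose, checking the weak parent's leaf-disc reactive oxygen burst before calling it insensitive.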